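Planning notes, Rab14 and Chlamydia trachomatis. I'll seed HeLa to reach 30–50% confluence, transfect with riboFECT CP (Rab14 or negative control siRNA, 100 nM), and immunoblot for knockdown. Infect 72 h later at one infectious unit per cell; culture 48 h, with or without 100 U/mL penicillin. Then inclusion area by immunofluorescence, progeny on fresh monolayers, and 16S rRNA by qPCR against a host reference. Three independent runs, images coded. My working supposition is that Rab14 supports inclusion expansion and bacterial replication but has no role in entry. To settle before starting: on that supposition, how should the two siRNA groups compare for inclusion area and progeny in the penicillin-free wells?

If Rab14 has no role in entry, both groups should begin with a similar fraction of infected cells, roughly 60% at one infectious unit per cell. Differences would then develop as the inclusions grow and draw on host membrane traffic, provided that Rab14 remains depleted.

Timing is the first concern, because infection spans 72 to 120 hours after transfection and siRNA is diluted by cell division. To erase the effect, Rab14 would have to recover by early in the infection. Good knockdown commonly lasts roughly four to six days, however, and protein recovery lags behind that of the message. Cultures starting at 30–50% confluence will also become crowded, slowing further dilution. Some late recovery could narrow the difference, but is unlikely to abolish it. Blots at infection and harvest would cover the relevant window.

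Toxicity from 100 nM siRNA is the second concern, since unhealthy cells support chlamydiae poorly. The negative control receives the same reagent and RNA dose, so general transfection stress is shared, as is crowding. Only substantial toxicity specific to the Rab14 sequence would distort the comparison, and nothing here suggests that. Comparable cell counts at infection would make it unlikely, while a second sequence would strengthen the attribution to Rab14.

On the stated supposition, the penicillin-free Rab14 siRNA wells should therefore show smaller inclusions and fewer infectious progeny than the negative control wells, with a similar proportion of cells infected. By 48 hours, control inclusions should contain abundant elementary bodies, so reduced replication should register as a lower titre on fresh monolayers. A partial reduction is more likely than a complete block, because knockdown is incomplete and other trafficking routes also supply the inclusion.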